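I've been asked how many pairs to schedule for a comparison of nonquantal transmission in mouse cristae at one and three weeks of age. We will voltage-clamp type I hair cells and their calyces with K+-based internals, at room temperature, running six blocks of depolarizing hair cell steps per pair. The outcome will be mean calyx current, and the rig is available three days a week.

Before I can count pairs, I need to know what makes one usable. It's tempting to keep anything that goes on responding. But the device delivering our stimulus also holds a substance that acts on the receiving cell, and in a setup like that, losing the middle link needn't silence the output. A broken preparation can pass for a durable one.

If the hair cell seal goes in block three, blocks four to six may still show graded, fast-plus-slow calyx currents, probably from K+ driven out of the pipette. Should seals fail more often at one age, we could manufacture a developmental difference or bury a real one. Extra replicates would only make the wrong estimate more precise.

The sample size therefore has to mean validated pairs. Every block gets ±10 mV hair cell steps around −100 mV and a +10 mV calyx step. In the unsubtracted presynaptic trace I want membrane capacity transients, voltage-gated activation and tails. Holding voltage divided by holding current should exceed roughly 100 MΩ, whereas 10 MΩ is practically an open pipette. As supporting evidence of failure, I'll flag symmetric on and off jumps in the calyx, and an evoked time constant within about 10% of its own relaxation.

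I'll book pilot sessions at each age, discard the failed blocks, and set the schedule from the yield and variance of what remains.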